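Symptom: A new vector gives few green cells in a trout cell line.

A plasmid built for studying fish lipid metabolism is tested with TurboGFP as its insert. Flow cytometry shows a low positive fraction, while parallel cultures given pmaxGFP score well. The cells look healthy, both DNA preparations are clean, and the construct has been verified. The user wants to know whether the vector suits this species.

Possible cause: The control may simply have the more visible reporter. Exchanging its GFP for TurboGFP, a nonaggregating close relative, can dim cells enough that some score as untransfected. Support for this is narrow and may not extend to fish cells, so test it directly.

Quick check: Look for positives merging into the negative peak. Such overlap makes the percentage sensitive to brightness.

Remedy: Judge the vectors only once they carry an identical reporter. Replace the control's GFP with your insert, keeping the same translation start context and position in the message. Transfect the trout cells with equimolar test vector, rebuilt control and original control, and gate on a nonfluorescent plasmid sample. Repeat on different days, comparing intensity and percent positive within each run.

Interpretation: The ratio of rebuilt to original control shows the insert's contribution. The ratio of test vector to rebuilt control shows the vector's. If the latter is near one, keep the vector. If it is consistently lower, try another promoter or intron. Neither ratio measures DNA uptake, which needs its own assay.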